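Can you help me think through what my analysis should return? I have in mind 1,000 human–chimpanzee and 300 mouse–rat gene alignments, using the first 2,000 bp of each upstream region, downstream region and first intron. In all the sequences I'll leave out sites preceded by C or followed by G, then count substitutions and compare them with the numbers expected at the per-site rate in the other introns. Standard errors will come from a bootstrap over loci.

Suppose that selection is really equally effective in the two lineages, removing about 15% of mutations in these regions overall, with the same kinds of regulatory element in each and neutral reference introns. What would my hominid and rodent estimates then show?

Your estimator is one minus the ratio of observed to expected substitutions. Since the expectation comes from each lineage's own neutral introns, mutation rate and divergence time cancel. If selection removes 15% of mutations, the test regions accumulate substitutions at 85% of the reference rate, whether neutral divergence is about 1% or more than ten times that, given the usual correction for multiple hits.

The CpG filter discards a lot of sequence, roughly 40 to 50% of sites, and some of those will be functional. But it removes neutral positions too, and you calculate both observed and expected counts on what remains. It would shift the estimate only to the extent that discarded sites are more or less constrained than retained ones. To create a gap between lineages, that imbalance would have to differ between them, and with the same kinds of element, equally effective selection and the same rule, there is no reason it should. Any modest shift would be shared.

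Both estimates should therefore come out near 0.15, with a difference consistent with zero. Upstream, downstream and first-intron values may differ from one another, but should do so similarly in the two groups. Each region class will supply roughly ten thousand hominid substitutions and a few tens of thousands in rodents, so I would expect bootstrap standard errors of roughly one to two percentage points, small enough to show the constraint clearly in both.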